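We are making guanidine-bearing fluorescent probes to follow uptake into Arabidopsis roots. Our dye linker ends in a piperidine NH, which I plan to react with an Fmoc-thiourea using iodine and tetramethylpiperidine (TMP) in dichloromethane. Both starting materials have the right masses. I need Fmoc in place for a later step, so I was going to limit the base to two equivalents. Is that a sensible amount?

Change the base to N-ethylmorpholine and use plenty. Like your linker, TMP is a secondary amine. Its bulk does not stop it from capturing the carbodiimide intermediate, so even two equivalents risk substantial adducts. Tertiary N-ethylmorpholine forms no stable adduct, and a large excess favors coupling while sparing Fmoc.

Add iodine (1.2 equivalents) to the linker (1.1), follow with N-ethylmorpholine, and add the thiourea (1.0) last. This is established for morpholinos, so your piperidine needs a pilot. Try 5, 10 and 20 equivalents of base, comparing product yield by LC-MS.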